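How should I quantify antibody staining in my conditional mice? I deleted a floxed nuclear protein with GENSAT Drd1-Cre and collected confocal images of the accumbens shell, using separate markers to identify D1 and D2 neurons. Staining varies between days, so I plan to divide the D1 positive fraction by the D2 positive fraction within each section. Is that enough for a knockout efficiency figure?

**Best answer:** No, because your denominator may be depleted too. With this driver, most shell D2 neurons can lose the floxed gene's mRNA. A within-section ratio would hide that loss and understate deletion in D1 cells. The evidence concerns one gene's transcript, so you need to find out what happens to your protein.

Handle daily variation by including Cre-negative littermates and, if available, germline nulls in every staining batch. The first shows what normal D2 labeling looks like. The second shows what your assay reports without the intact gene. RNA probes can score around a fifth of null cells positive, and antibodies have their own floor, from nonspecific binding or truncated protein. Check whether your epitope could survive the deletion.

Set the threshold using those two genotypes and count blind. Then report D1 and D2 separately, using positive fractions:

retention = (conditional − null) / (Cre-negative − null)

Call the knockout selective only if D1 retention is near zero while D2 retention is close to complete. Otherwise, describe loss in both populations, and test any D1-only explanation with a validated deletion in adult D1 cells.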